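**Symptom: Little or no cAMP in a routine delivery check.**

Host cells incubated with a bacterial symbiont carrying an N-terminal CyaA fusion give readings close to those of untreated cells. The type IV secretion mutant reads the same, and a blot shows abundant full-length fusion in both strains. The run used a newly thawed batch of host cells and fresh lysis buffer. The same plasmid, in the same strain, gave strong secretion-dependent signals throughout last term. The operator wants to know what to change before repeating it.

**Action:** Keep the construct and repeat the assay with the previous and new cells and buffer side by side, changing one component at a time.

A well-expressed but silent fusion would call for moving CyaA to the other end if the protein were untested. Some substrates are delivered efficiently in just one orientation, and neither the usual C-terminal signal rule nor a related protein reliably predicts which. Here, however, this exact plasmid has already shown secretion-dependent delivery. Its orientation is validated for this protein, so recloning would not address what changed.

Continue with the ordinary checks:

1. Inspect the cAMP standard curve, and spike a known amount of cAMP into lysate to test recovery in the fresh buffer.
2. Check the viability and density of the thawed cells.
3. Match the bacterial growth phase, dose and contact time to the earlier runs, restarting from frozen stock if necessary.
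4. Include untreated cells, CyaA alone and the secretion mutant.

Resume routine work once the wild type again reads reproducibly above background and clearly above the mutant. Disregard any other negatives from the failed run.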